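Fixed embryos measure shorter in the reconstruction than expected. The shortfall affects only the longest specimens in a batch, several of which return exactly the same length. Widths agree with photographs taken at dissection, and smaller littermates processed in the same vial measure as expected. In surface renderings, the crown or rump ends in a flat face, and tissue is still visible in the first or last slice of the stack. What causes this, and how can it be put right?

The longest embryos are being cut off by the limits of the scanned or reconstructed volume. The flat face is where the data stop, and the identical lengths are the height of that volume. To confirm it, multiply the slice count by the slice spacing, which should match the repeated value.

Open the raw projections for an affected embryo. If the crown or rump leaves the frame, the field of view was too short and you need to rescan. If both ends stay comfortably inside throughout the rotation, reconstruct again over the full height and check that no crop or slice limit was applied on export or import.

For rescanning, lower the magnification until the longest embryo fits with about 10% spare at each end, which also avoids the worst cone beam artefacts. If you need the present voxel size, use helical scanning or stitch two scans with 15 to 20% overlap. Set up future batches on the largest specimen, and check each scout view at 0 and 90 degrees.

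Where rescanning is impossible, take lengths from calibrated dissection photographs, checking their agreement with CT in the intact littermates. Treat clipped lengths and whole body volumes as minimum values, since either accepting them or dropping those embryos would bias the means downwards.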